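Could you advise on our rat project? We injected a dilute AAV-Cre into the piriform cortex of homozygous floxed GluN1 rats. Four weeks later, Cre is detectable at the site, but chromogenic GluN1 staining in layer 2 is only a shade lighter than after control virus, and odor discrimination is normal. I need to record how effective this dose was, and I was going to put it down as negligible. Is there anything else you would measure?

I would count the neurons that have lost NMDA currents. Cre deletes cell by cell, and a nonlinear stain in such a crowded layer could look nearly normal with as many as half the cells affected. The others might handle the odor task. That rough size rests on limited mouse evidence, so your rats need their own estimate.

Prepare slices at four weeks from several rats given each virus. Hold layer 2 neurons near −77 mV without magnesium, adding 15 µM glycine and GABA receptor blockers, and collect spontaneous events. Then apply 20 µM NBQX. Surviving slow events that disappear in 50 µM D-AP5 mark a cell with synaptic NMDA receptors. A cell with clear, exclusively fast events that NBQX silences lacks them. Virtually every control neuron should retain the slow events; otherwise, fix the assay first.

Express the dose's effect as negative cells over cells tested, with the rat count and an exact binomial interval, allowing for clustering by rat. Avoid relying on mean currents, which cannot tell complete loss in some neurons from partial loss in all.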